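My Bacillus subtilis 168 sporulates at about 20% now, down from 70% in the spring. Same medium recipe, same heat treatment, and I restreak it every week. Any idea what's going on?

Weekly restreaking is the likeliest cause, because months of passaging let poorly sporulating mutants take over. Go back to a frozen stock from spring or earlier, and streak from the freezer for each experiment. If you have none, request 168 from the Bacillus Genetic Stock Center.

To confirm, sporulate the old stock and your current culture in the same batch of medium. If only the old stock reaches 70%, the strain has changed. If both are low, suspect a new nutrient broth lot or old supplements, and remake the manganese, iron and calcium solutions. Check aeration too, filling flasks to only about a tenth of their volume.

Look under phase contrast before heating. Plenty of bright spores with few survivors would point to the heat step, so check the bath's actual temperature.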